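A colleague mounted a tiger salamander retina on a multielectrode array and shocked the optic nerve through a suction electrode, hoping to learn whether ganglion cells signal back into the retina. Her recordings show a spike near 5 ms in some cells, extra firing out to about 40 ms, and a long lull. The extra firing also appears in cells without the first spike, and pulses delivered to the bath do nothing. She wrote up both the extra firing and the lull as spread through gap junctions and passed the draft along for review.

The claim about the extra firing goes beyond the controls. Bath pulses show that the nerve must be stimulated, and a missing antidromic spike shows only that none was recorded. Neither excludes a change in the cell's own excitability caused by nerve stimulation. Brief excitation tends to survive a gap-junction blocker that removes the later suppression, so the draft risks greatly overstating coupling.

She should test the two phases separately. In cells firing above 1 Hz, she should repeat 100–200 shocks before and during 100 µM meclofenamic acid, comparing each phase with the 320 ms before the shock. Loss of the lull shows that the drug acted. If 100 µM picrotoxin with 1 µM strychnine, applied separately, also removes the lull, that supports feedback through coupled inhibitory amacrine cells.

Any extra firing that survives meclofenamic acid is unlikely to come from coupling alone. Altered intrinsic excitability is plausible but unproven, since blockade may be incomplete and excitatory synapses and efferent fibers remain possible. For now, the draft should say only that this firing depends on nerve stimulation.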